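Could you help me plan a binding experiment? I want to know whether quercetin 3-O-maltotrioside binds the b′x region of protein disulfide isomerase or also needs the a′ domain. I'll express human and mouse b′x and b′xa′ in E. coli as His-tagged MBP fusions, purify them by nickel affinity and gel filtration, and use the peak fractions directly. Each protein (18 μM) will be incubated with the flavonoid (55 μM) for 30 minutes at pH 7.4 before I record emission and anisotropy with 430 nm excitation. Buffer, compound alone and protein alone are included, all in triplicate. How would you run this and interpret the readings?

Suppose all four fusions raise the anisotropy, the controls look clean, and b′x is wrongly declared sufficient. The step those controls cannot see is which part of the fusion holds the ligand. Every construct carries maltose-binding protein, and this flavonoid carries maltotriose, which MBP binds with roughly micromolar or better affinity. The quercetin sits at the reducing end, where MBP tolerates substituents, so binding is likely.

The effect would be large. At 18 μM protein and 55 μM ligand, MBP could be nearly saturated, holding about a third of the compound. Slower tumbling would raise anisotropy, and emission might also change, without any PDI binding. Nickel affinity and gel filtration leave the tag attached and its site available.

As planned, all four proteins will probably appear to bind, leaving the domain question unanswered. Cleave and remove MBP, or use His-only constructs, and confirm folding and monomeric state. Test His-MBP alone, with and without about 10 mM maltose; maltose-blocked fusions are a fallback if this abolishes the tag's signal. Then titrate each PDI fragment against fixed, low ligand, recording blank-corrected emission near 550 nm and anisotropy, with rutin as a positive control. Similar affinities would show that b′x suffices, whereas substantially tighter binding by b′xa′ would implicate a′.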